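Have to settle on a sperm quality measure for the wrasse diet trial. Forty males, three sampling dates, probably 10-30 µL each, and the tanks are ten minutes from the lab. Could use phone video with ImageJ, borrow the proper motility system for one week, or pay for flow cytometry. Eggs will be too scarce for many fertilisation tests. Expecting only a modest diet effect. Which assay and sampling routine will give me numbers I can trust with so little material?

I'd use video motility analysis on all three dates, with curvilinear velocity as the primary measure and percentage motile as the secondary one. It needs only a microlitre or two, and velocity is relevant to fertilisation and reasonably sensitive to diet. A phone fixed to a microscope can do this if it gives sharp images at a constant frame rate. Use the borrowed system to validate it, ideally on the same samples during the final sampling, but don't switch methods between dates.

Use a 10× or 20× objective with phase contrast or dark field, a chamber 10 to 20 µm deep and at least 60 frames per second. Lock focus and exposure, calibrate with a stage micrometer and keep the same settings in an ImageJ plugin such as OpenCASA.

Dry the vent, collect into a capillary without urine or seawater, and note the volume. Urine can damage sperm within minutes, masking a modest diet effect. If you can't exclude it, draw milt, urine included, straight into a syringe or pipette tip preloaded with four times the expected volume of extender, such as modified Leibovitz. Subtract the preload to get milt volume, then top up to a consistent dilution. The benefit is uncertain in wrasse, so compare both methods on spare males and use one throughout.

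Keep samples capped and cool, and bring them over in small batches so each is filmed after a similar delay, ideally within 30 minutes. Activate about 0.5 µL in filtered seawater at tank temperature, starting near 1:200 overall, with 0.1% BSA to reduce sticking. Film at a fixed time, say 15 seconds after activation, and run three separate activations per male, aiming for 200 tracks in total. Another microlitre will give you a haemocytometer count.

Practise on spare males first to settle the dilution and timing, and check for drift, which can make dead sperm look motile. Alternate diets in the sampling order and analyse coded videos. Make the first date a baseline if you still can, and include male and tank in the model, because tank is the replicate if diets are fed by tank.

If the phone tracks poorly, borrow or buy a basic microscope camera. I'd pay for flow cytometry only if the hypothesis concerns membrane or oxidative damage, and would skip the fertilisation tests, since a few are unlikely to detect a modest effect.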